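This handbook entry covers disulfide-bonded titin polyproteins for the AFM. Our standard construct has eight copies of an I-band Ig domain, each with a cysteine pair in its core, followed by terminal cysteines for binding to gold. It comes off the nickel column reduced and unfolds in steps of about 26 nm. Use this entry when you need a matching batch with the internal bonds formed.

1. Remove reductants and EDTA, which consume oxidant and bind copper, respectively. Reserve untreated protein for comparison.
2. Incubate overnight with **1 mM CuCl₂ and 0.3% hydrogen peroxide**. Never skip the copper, because core cysteines can remain mostly reduced after days in peroxide alone, probably shielded by the fold.
3. Run aliquots at 4 °C and room temperature, since some domains may need warmth. These conditions rest on only a few constructs.
4. Add 20 mM TCEP for 30–60 minutes on ice. This frees the gold-binding thiols while sparing well-buried bonds.
5. Gel-filter into 10 mM HEPES pH 7.2, 150 mM NaCl and 1 mM EDTA to remove the reagents. Check aggregation and intact mass, because copper with peroxide can damage side chains.
6. Pull both batches hard and long enough to unfold reduced domains, which can be stronger. Conversion equals shortened unfolding steps divided by all unfolding steps. Exclude delayed steps near 4 or 17 nm, which arise when a third cysteine rearranges the bond.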